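# An epithelial Cre driver can also mark stroma after birth

A Cre driver chosen for one epithelial cell type can also label neighbouring cells that lack its defining marker. In mouse small intestine, constitutive bacterial artificial chromosome (BAC) proglucagon-Cre labels most of its intended targets, the L cells that make the hormone GLP-1. Even without a gene knockout, it also labels GLP-1-negative mesenchymal (stromal) cells in the lamina propria, the connective tissue of the villus core. These labelled cells are undetected at birth, sparse at day 10, often clustered by day 18 and present in adults.

Validation restricted to epithelium or newborn tissue therefore makes the driver look more specific than it is. A fluorescent reporter driven directly by the proglucagon promoter also misses these cells. It shows current or recent expression, whereas Cre recombination is permanent and inherited. The cells may descend from proglucagon-expressing epithelium through epithelial-mesenchymal transition, or from mesenchymal precursors that express Cre briefly or weakly. Either way, your floxed gene is at risk of deletion in stroma.

This matters when assigning a phenotype. Deleting both copies of the tumour suppressor Lkb1 with this driver produces large gastroduodenal polyps in which most labelled cells lie in connective tissue. Stromal deletion is the likely cause, although the driver also targets enteroendocrine cells, pancreatic α-cells and some brain neurons. Consequences for other genes aren't established, nor is the behaviour of short-promoter, knock-in or adult-induced drivers.

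To check your line, stain adult duodenum from Cre-positive and Cre-negative littermates, both carrying a Cre-dependent reporter, for the reporter and GLP-1. Reporter-positive, GLP-1-negative mesenchymal cells found in villus cores only with Cre show that your driver marks stroma.

## What to do

- Examine tissue at the age you will phenotype, and score the lamina propria as a compartment in its own right.
- Separate co-stains of the reporter with GLP-1, vimentin and α-smooth muscle actin are a workable way to characterise the cells. The last two are mesenchymal markers, and each stains only a subset of the labelled stromal cells.
- Classify cells by position, shape and hormone staining together, because some L cells also express vimentin.
- If stroma is labelled and expresses your gene, a sensible control is to test whether an epithelium-restricted driver reproduces the phenotype.

Epithelial scoring alone is fine for asking what fraction of L cells is labelled. For knockouts with this BAC driver, assume that some villus stroma is also targeted, and do not attribute a phenotype to L cells on the strength of this driver alone.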